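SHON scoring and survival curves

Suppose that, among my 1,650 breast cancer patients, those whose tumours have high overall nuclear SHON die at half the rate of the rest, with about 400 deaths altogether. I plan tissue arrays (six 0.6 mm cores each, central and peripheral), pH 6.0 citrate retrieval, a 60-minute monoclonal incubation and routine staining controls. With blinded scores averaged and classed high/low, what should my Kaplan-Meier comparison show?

The main thing that could separate your observed curves from the true ones is whether the cores represent each tumour. Six 0.6 mm cores cover only about 1.7 mm², so patchy nuclear SHON could put some patients in the wrong group and pull the curves together. However, that area will usually contain thousands of tumour cells, and you are averaging central and peripheral sites to estimate overall expression, which is the quantity your hypothesis concerns. If the cores vary roughly independently, averaging six cuts the sampling error to about 40% of that from one. The remaining mistakes will mostly involve tumours near the cutoff.

It would take a great deal of misclassification to hide this effect. With similarly sized groups, wrongly assigning 10% of patients would move a hazard ratio of 0.5 to roughly 0.58, and even 20% would move it only to about 0.67. With 400 deaths, the standard error of the log hazard ratio is about 0.1, so both would still be readily detected. You would need to misclassify around a third of patients to make the result marginal, which is implausible with six well-spread cores, even if a few are lost during retrieval.

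You should therefore see the high nuclear SHON curve lying clearly above the low curve, with a log-rank p value very likely below 0.001. Expect a hazard ratio of about 0.5 to 0.6, with a 95% interval of roughly 0.45 to 0.68 if the estimate is 0.55. As a rough illustration, with equal groups and similar follow-up, about 83% of high expressers would be alive at the end against 69% of the rest, with scoring error narrowing that gap slightly. Your plan should recover the association as it stands.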